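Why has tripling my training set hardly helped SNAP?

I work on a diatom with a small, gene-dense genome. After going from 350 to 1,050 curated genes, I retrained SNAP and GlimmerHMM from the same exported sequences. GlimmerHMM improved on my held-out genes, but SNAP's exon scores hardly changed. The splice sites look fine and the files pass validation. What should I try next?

Re-export the same genes with 250, 500 and 1,000 bases of flank on each side, and retrain both programs on each. Compare exact exon matches on tuning genes kept apart from your final test set, then let each program keep its own winner.

Valid splice sites do not make an export suitable for both. With a large training set, long flanks can cost SNAP enough to erase the benefit of several times more genes, while GlimmerHMM barely reacts. This is not established for every genome, so check that your ranking survives resampling the training genes.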